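A neuroscientist would naturally assume that a calcium indicator merely reports firing. Yet strong expression of a slow, sensitive indicator in the mouse dentate gyrus, part of the hippocampus, makes neurons more excitable, possibly by buffering their calcium. Seizures can follow weeks later.

Cardiac physiologists pace cultured heart cells electrically to compare genotypes at one beating rate. Doing so can conceal a real difference in the length of each electrical beat, probably because the stimulus arrives before the cells' starting voltages drift apart. In both fields, the measuring procedure helps to determine the result.

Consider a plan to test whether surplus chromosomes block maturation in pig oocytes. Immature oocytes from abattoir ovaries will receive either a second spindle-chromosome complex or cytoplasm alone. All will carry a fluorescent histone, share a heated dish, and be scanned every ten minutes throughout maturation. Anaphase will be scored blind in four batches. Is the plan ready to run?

Every outcome here comes from a cell being probed as it works, and a probe can shift two groups by different amounts even when applied evenly. Scanning, like the indicator, may disturb the process it records. Like pacing, it may also change the gap between groups, although here the likely error is exaggeration. In mouse oocytes, limited evidence suggests that added chromosomes make division more vulnerable to imaging. If pig oocytes behave similarly, the investigators could announce a block that never occurs in an incubator.

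The plan therefore needs an addition, because identically filmed shams cancel imaging stress only when both groups are equally sensitive. Divide recipients and shams from each batch between imaged and unimaged culture, matching reporter, fusion, medium and timing. Score polar body extrusion in all four groups together, and verify segregation with chromosome spreads. Poor maturation in filmed shams is a warning, but good maturation does not clear the method. Calculate how far recipients fall below shams in each condition, and attribute to the transfer itself only the deficit that remains without imaging.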